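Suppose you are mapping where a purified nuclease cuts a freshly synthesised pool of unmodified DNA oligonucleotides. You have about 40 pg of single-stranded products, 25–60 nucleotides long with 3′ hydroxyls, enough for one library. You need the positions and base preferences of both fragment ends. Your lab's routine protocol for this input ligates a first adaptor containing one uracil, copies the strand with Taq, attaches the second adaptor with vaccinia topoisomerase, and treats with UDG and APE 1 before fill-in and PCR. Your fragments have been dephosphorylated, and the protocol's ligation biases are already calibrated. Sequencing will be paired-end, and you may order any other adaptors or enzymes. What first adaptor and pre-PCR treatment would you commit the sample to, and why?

With 40 pg and one library, any change of chemistry has to offer something worth an untested loss of material. The products are short, single-stranded and unmodified, and I need both termini preserved, so I am looking for a step that could move an end or select against particular bases.

UDG and APE 1 are the obvious suspects. Together they cut DNA at uracil, which is harmless to inserts provided uracil occurs only in the adaptor. In ancient or bisulfite-treated DNA, that condition fails, and cleavage could destroy molecules or distort the recovered ends. These oligonucleotides are fresh and unmodified, however, so deaminated cytosines and abasic sites should be rare. I expect the treatment to act essentially where the adaptor design intends.

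Taq can copy through the adaptor's uracil, whereas many proofreading polymerases would stall. Its substitution errors should scarcely affect mapping to a known pool, and its extra terminal A is already part of the routine chemistry. The fragments have the 3′ hydroxyls needed for the first ligation, and dephosphorylation supplies the 5′ hydroxyls that vaccinia topoisomerase requires.

Ligation preferences could masquerade as nuclease preferences, but they have been calibrated for this protocol. A replacement adaptor could invalidate that calibration, while omitting cleavage could leave adaptor by-products competing with very little insert. Paired reads will span these fragments completely. The remaining ambiguity is that original oligonucleotide ends and synthesis truncations can resemble cuts, which changing the adaptor would not fix.

I would commit the sample to the usual single-uracil first adaptor, with UDG and APE 1 treatment before fill-in and PCR, and apply the existing bias correction. My one precaution would be a parallel library from the starting pool without nuclease, to identify pre-existing ends without consuming any product. I am quite confident in this choice, because nothing stated about these fragments conflicts with what the protocol needs.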